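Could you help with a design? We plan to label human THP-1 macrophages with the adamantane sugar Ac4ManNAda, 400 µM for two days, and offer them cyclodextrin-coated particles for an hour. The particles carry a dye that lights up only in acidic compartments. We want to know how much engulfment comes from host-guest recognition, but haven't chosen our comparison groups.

People usually fret about counting particles stuck outside, but your dye takes care of that. Think instead about installing a chemical handle in the very cells whose performance you'll score. Cells may reorganise around an addition without any sign of injury. Fluorescent probes for one endosomal lipid, for example, tie it up and disperse the recycling compartment that depends on it.

Should your handle stimulate feeding, an unlabelled reference would exaggerate recognition. I can only suspect this in THP-1, but in mouse RAW 264.7 cells the label alone raises CD11b, with CD86 and F-actin reaching roughly lipopolysaccharide-induced levels. Adamantane is the likely trigger.

Check those markers without cyclodextrin, using vehicle, full reagent, amantadine (tag only, up to 800 µM) and ManNAc (sugar only, fivefold higher). Then split one labelled batch among plain, coated and amantadine-preblocked coated particles. Coated minus plain gives recognition, which blocking should reduce. Report activation separately, as labelled minus unlabelled uptake of plain particles.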